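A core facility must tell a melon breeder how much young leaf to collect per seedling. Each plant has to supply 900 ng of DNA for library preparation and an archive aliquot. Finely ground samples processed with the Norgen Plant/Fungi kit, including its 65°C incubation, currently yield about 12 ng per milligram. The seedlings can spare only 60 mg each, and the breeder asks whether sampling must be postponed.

The required mass is m = D / y, where D is the DNA target and y is recovery per milligram. Inserting the current figure gives 900 / 12 = 75 mg, which seems to force a delay.

However, y reflects both the DNA released and the fraction captured on silica, so it depends on the protocol. In this CTAB kit, heating can reduce recovery from young eudicot crop leaves, perhaps because dissolved polysaccharides impair capture. Lysing for ten minutes at about 25°C multiplies recovery by a factor F, giving m = D / (F × y).

For melon, expect F to be around 1.5. The requirement becomes about 50 mg, so sampling could proceed now. The break-even factor is 75 / 60 = 1.25.

Because that expectation rests on one laboratory's work, verify it before fixing the date. Halve about ten spare frozen powders, vary only lysis temperature, and compute F = exp(mean(ln(unheated yield / heated yield))) from fluorometry. Leave a margin for poorer samples, and do not transfer this factor to grasses or SDS-based kits.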